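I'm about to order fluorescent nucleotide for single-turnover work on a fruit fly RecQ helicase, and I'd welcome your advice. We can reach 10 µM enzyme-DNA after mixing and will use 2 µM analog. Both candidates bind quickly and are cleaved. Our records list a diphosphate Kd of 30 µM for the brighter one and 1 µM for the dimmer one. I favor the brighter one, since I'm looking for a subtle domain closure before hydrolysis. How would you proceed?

That 30 µM diphosphate Kd is three times your enzyme concentration. By [E]/([E] + Kd), only a quarter of the bright product would remain bound, against about nine-tenths of the dim one. The light lost on release could cancel your closure signal, so buy the dimmer analog.

Record its traces at your full 10 µM and compare them with quench-flow. If closure limits hydrolysis, their rates will coincide, which cannot tell you which happens first. For that, run the dimmer label on ATPγS and check that cleavage is negligible. Seeing the slow phase again supports closure before hydrolysis.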